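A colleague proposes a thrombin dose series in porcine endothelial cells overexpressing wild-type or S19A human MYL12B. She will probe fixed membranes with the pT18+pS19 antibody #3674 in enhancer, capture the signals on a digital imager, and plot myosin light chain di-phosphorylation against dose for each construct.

The S19A curve would be mislabeled. This antibody binds the blotted mutant when only T18 is phosphorylated, and intensity cannot reveal phosphate number. She should separate the forms on Phos-tag gels, include stimulated vector and T18A/S19A controls, and probe with #3674 and for total light chain.

If a band also appears with vector alone, she should account for it as endogenous protein. If the S19A signal migrates with one phosphate and vanishes in the double mutant, she should label that curve as T18 mono-phosphorylation.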